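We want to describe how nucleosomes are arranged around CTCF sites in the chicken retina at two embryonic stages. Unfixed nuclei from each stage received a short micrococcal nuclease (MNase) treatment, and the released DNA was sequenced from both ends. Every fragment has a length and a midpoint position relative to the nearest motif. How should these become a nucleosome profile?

MNase spares protected DNA, whatever protects it. A nucleosome covers 147 bp and often retains linker after light digestion. A bound CTCF site can leave about 122–137 bp, sometimes more. Counting everything from 130 to 200 bp can therefore add bound factor to the nucleosome signal.

It follows that retained linker offers a way to separate them. Count flanking nucleosomes at 162–188 bp and central particles at 122–137 bp, sacrificing the overlapping 138–161 bp class. For each retained class, count midpoints in 10 bp bins and smooth over three bins to obtain S(x). Then calculate

P(x) = S(x) / mean of S across the plotted region.

This measures positioning rather than absolute occupancy. Because lengths depend on digestion, compare similarly digested stages using identical windows.

Laboratories disagree about the central fragments, so test these limits in retina. Plot length against position at the more strongly bound stage, and put the nucleosome minimum above where the central cluster fades.

Finally, length cannot establish identity, since fragile nucleosomes may also contribute. Before naming the particle or inferring CTCF loss, obtain CTCF ChIP at both stages and test whether central H3 ChIP signal falls with heavier digestion.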